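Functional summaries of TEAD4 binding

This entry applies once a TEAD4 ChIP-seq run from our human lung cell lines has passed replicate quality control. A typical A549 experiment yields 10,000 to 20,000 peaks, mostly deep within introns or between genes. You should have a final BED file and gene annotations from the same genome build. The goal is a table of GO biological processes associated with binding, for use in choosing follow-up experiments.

Most people first try the nearest gene, then switch to known enhancer targets alone. The former misses long-range regulation, and the latter loses uncataloged sites. Follow this procedure instead.

1. Give peaks within 5 kb of a start site to the nearest gene, because proximity is a good guide at promoters.
2. Collect DNase sites and CAGE enhancers from many cell types for breadth, and trim off promoter windows.
3. Leave enhancer widths alone. Expanding them to 1 kb degrades enrichment far more often than it improves it.
4. Accept all targets from direct ChIA-PET contacts, CAGE correlations and DNase correlations, since each source is incomplete.
5. **Send every remaining peak to the nearest start site.** Without this step, lost signal cancels the benefit of the links. Verify that no peak is left unassigned.
6. Run Poly-Enrich at FDR < 0.05. It compensates for genes with larger territories catching more peaks.
7. Seek stricter evidence from the same cell line before pursuing one enhancer-gene pair, because this inclusive map admits some false links.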